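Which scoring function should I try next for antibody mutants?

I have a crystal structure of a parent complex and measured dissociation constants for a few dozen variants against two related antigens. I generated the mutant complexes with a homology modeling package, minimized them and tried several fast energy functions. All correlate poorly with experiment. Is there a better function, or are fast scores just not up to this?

Writing off fast scores now would blame them for errors that may belong to your modeling package. What you measured is the performance of package and score together. With the template unchanged, moving from Modeller to Rosetta can roughly double FoldX's correlation. Support for that is limited and the cause is unproven, although narrow conformational sampling is a candidate. More polishing is no substitute for checking, because side-chain repair keeps the backbone fixed and averaging only cancels errors that differ between models.

Here is how to check on your system.

1. Add a second builder, making sure one of the two is Rosetta. This is the step that counts. Generate around 20 structures per variant with each, including the parent, and hold the template and later minimization constant.
2. Put both ensembles through the functions you already have, keeping their individual preparation routines. Correlate per-variant averages with ΔG = RT ln Kd.
3. See how correlation grows with ensemble size, bootstrapping the models for uncertainty. Ten may capture most of the benefit, but keep going if there is no plateau. Measure each ensemble's diversity by pairwise heavy-atom RMSD.
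4. Plot each antigen alone first. Builder-dependent offsets between antigens can even flip the sign of a combined correlation.
5. Work out your noise ceiling by repeatedly correlating two copies of the experimental ΔG values, each independently perturbed by Gaussian error of your assay's size.
6. Select a builder and function as a unit, using a bootstrap over variants. Verify the choice on held-out variants, since the best of many tries tends to look better than it is.

Do this before paying for molecular dynamics, which may rank no better. Whichever pair wins, expect plenty of individual misses and test a broad panel at the bench. Variants that bind in a new orientation may require docking.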